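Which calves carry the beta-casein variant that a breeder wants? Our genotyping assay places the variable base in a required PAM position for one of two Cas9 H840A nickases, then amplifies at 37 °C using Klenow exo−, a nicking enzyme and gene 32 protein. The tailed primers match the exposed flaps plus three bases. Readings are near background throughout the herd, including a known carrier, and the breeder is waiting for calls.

Withhold the calls and retest with primers whose 3′ overhangs, counted inward from the protospacer edge, each have a predicted melting temperature above 50 °C unaided. Flap pairing can launch copying, but strengthening it gains little. The opposite Cas9 seemingly blocks Klenow, so the new strand pairs only with the partner primer's overhang. Three bases cannot hold, especially with gene 32 protein present, and carriers consequently look negative. Because the cutoff is empirical, confirm that known carriers and noncarriers separate before classifying any calf.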